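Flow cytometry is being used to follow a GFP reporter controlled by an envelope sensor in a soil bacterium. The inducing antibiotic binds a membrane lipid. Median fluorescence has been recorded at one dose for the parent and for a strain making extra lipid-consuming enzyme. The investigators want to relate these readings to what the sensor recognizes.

At low occupancy, complex concentration is approximately DT/Kd, for dose D, target abundance T and dissociation constant Kd. Background-subtracted fluorescence is therefore A × f(DT/Kd), where f saturates and A sets the plateau.

Enzyme overproduction can halve A nonspecifically despite normal viability, so one dose cannot isolate T.

Dividing full subinhibitory curves by their plateaus removes A. Half-maximal response requires a fixed complex concentration C, giving EC50 = C × Kd/T.

Hence, preferably raise T by deleting the enzyme, and seek a lower EC50. Because experience across laboratories is inconsistent, check that inducers binding other targets show no shift.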